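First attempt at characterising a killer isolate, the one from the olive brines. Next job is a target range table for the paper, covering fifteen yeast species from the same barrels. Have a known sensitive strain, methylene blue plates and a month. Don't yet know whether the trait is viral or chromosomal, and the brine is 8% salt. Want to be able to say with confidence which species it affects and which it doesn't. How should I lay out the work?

Use a replicated spot-on-lawn screen with and without salt, then confirm the results with viable counts and microscopy. Salt matters because some brine yeast toxins kill more strongly, or affect more species, in its presence. You don't need to know the genetic basis first.

1. In week one, establish conditions with the sensitive strain. Use methylene blue agar buffered to about pH 4.5, or your brine's pH, at 20 °C with 0, 4 and 8% NaCl. Check that every target grows at each level, since your tester may struggle at 8%. Gather two or three isolates per species if possible, because sensitivity varies between strains.

2. In weeks two and three, run three independent repeats. Seed lawns at about 100,000 cells per mL of agar and add 5 µL spots of dense killer suspension. Include the sensitive lawn in every batch and a nonkiller spot, ideally of the same species, on every plate. Photograph at days 3, 7 and 14, since salt slows growth.

3. Score zone width from the colony edge, blue staining and any other change separately. A blue border supports killing, whereas clearing alone may be growth inhibition. Record poor lawns as not testable. A target can also respond with a late, raised white ring rich in elongated cells, which clearing, staining and counts can all miss. How common this is remains unknown, so at day 14 compare cell shape beside the killer, beside the nonkiller and in distant lawn for any rings or apparent negatives.

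4. In week three, start retesting negatives and borderline cases with thinner lawns and the killer pregrown for two days, which exposes weak activity.

5. In week four, expose representative positives and negatives to cell-free supernatant and count colonies at 0 and 24 hours. Heated and protease-treated controls help separate a protein toxin from acid or other metabolites. If activity is weak, concentrate it by cold ultrafiltration. Should an iron-binding red pigment appear around the spots, test whether added iron abolishes the zones.

Report mean zone width, variation, shape changes and the number of isolates affected for each species and salt level. Describe negatives as "no effect detected under these conditions", or "no killing or inhibition detected" if you skipped late readings or microscopy. Curing can wait, although a dsRNA gel is a quick first check for a virus. Attribute a shape change to the toxin only if it is absent around a cured or knockout derivative, since nutrient depletion also causes elongation.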